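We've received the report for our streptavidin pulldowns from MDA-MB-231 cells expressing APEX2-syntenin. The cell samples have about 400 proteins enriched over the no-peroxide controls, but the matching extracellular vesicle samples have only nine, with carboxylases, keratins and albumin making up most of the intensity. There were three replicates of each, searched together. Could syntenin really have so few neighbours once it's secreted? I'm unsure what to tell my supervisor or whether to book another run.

Probably not. Syntenin is abundant in small vesicles and binds ALIX, syndecans and CD63, so nine hits most likely means too little labelled material reached the beads. Carboxylases, keratins and albumin are the background that dominates a nearly empty pulldown. I'd tell your supervisor that the cell experiment looks successful, the vesicle result is inconclusive, and another run should wait for a blot.

First, look for syntenin and those partners in the unfiltered report. If they are present in labelled samples but absent from controls, missing-value filtering may have discarded real hits. Ask for the vesicles to be normalised and analysed separately from the cells, which costs no sample.

Otherwise, check when the vesicles were labelled. If the reagents went into conditioned medium on the dish, suspect that first: the cells label, but the vesicles can stay blank, possibly because they are so dilute. If not, low input is likeliest, followed by poor labelling of vesicle contents, then poor lysis or capture. Blot vesicle input, unbound material and bead eluate with streptavidin, and probe for the fusion and CD63, with labelled cell lysate alongside.

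Weak vesicle markers mean you need more material, so try five to ten times more medium. Good markers without the fusion suggest the tag impairs sorting, so try the other terminus. If the fusion is present without a smear, labelling is the problem. Labelling cells before collection can also give little signal, as only a small fraction of that one-minute pulse gets secreted. In either case, collect the medium before adding reagents, clear it, concentrate about tenfold and pellet the vesicles by polymer precipitation. Label the intact pellet with 500 µM biotin-phenol for 30 minutes and 1 mM fresh peroxide for one minute, then quench and wash gently. If the smear stays in the unbound fraction, remove free biotin-phenol more thoroughly and lyse fully in RIPA. Size exclusion after labelling clears both free probe and much of the albumin.

Book the run once the eluate shows a clear peroxide-dependent smear. If you can't get there, total vesicle proteomics compared with your 400 cellular hits will still give you candidates, though it won't show proximity within vesicles.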